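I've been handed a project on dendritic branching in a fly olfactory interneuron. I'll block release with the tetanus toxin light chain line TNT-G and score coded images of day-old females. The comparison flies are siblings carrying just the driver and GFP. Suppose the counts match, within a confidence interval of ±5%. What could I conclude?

Scorer bias is the usual objection, but the images are coded. My concern is resting a null result on one comparator. If that comparator has its own effect in the treatment's direction, a real change cancels. Immune cells in supposedly uniform attractant can drift outward, possibly along a residual gradient, so subtracting that control understates directed migration.

In flies, the candidate is the inactivated toxin, IMPTNT-V, which can slightly alter branching and may retain some activity. But it has to be present to hide anything, and my comparison flies express no toxin of either kind. They already are the reporter-only baseline.

I'll compare the two groups as planned. Matching counts would mean that TNT-G changes this dendrite's branch number by no more than about 5%.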